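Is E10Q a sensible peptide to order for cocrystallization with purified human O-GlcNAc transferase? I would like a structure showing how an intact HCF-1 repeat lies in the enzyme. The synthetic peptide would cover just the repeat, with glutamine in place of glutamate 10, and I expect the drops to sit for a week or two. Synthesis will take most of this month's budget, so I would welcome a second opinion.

A diffraction pattern comes from a great many copies of a complex, so clear peptide density requires most copies to hold the same species in the same position. A repeat that is cut while crystals grow gives you a mixture, and one that docks poorly gives you empty sites. You need binding without cutting, and E10Q provides it.

This substitution does mislead in a different experiment. When a longer HCF-1 fragment is overexpressed in human cells, replacing the glutamate lowers glycosylation upstream, making cleavage seem to promote it. There you would block cleavage with a docking mutant and confirm with a deletion. Your peptide consists of the repeat alone, so it has no upstream sites, and you are asking about its bound shape. Disrupting docking would remove the very interaction you want to see.

You can proceed in the ordinary way.

1. Order highly purified E10Q peptide with the docking threonines unchanged, and verify its mass.
2. Polish the enzyme by size-exclusion chromatography, and concentrate the monodisperse fractions.
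3. Add a severalfold molar excess of peptide. Include UDP-GlcNAc, since the tighter binding of cleavage-site mutants shows up with the sugar donor and is masked with UDP or no nucleotide. A hydrolysis-resistant donor analog is also worth screening for long incubations.
4. Incubate the mixture on ice, spin out any precipitate, and set up screens.
5. Optimize the hits, cryoprotect the crystals, and collect diffraction data.
6. Solve the structure using an enzyme-only search model. Inspect the difference density before building the peptide, checking that it runs continuously through the cleavage region.
7. Model glutamine at position 10, and state the substitution when you describe and deposit the structure.

E10Q suits this job, so go ahead and order it.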